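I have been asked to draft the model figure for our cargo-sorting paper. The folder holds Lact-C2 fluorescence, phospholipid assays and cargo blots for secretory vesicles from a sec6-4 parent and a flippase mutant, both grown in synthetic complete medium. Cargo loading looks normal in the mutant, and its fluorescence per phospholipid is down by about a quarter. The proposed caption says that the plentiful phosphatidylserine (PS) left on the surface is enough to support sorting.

Before I draw anything, I need to know whether that PS is really there. The caption treats zero fluorescence as zero PS, but vesicles with no PS still give a signal. In synthetic medium it could be around two-thirds of the parent's. That would make the remaining exposure (0.75 − 0.67) / (1 − 0.67), or about a quarter of normal. A slightly higher background would leave none, and I would be drawing a very different model.

That background estimate is too weakly established to borrow, and a rich-medium value would not apply. I will request fresh, parallel preparations of parent, mutant and sec6-4 cho1Δ, all with the same probe and our medium plus 1 mM ethanolamine.

For each independent set, I will take fluorescence per phospholipid around the Pma1 peak and work out (mutant − cho1Δ) / (parent − cho1Δ), assuming equal backgrounds and a linear response. I will show the uncertainty and test against both controls. If the controls separate and the mutant matches cho1Δ, my caption will say that loading continues without detectable exposed PS.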